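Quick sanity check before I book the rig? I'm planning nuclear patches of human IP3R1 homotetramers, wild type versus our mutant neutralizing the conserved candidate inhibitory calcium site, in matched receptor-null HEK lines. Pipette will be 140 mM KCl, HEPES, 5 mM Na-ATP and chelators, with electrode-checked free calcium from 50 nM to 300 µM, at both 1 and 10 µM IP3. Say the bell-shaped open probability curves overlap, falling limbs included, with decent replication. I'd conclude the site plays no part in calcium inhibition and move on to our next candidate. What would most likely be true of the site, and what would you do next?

Overlapping falling limbs would tell me that the mutant can still be inhibited in this pipette solution. To say the site plays no part, I need to know that the solution would let its contribution show.

Endogenous subunits can't rescue the mutant in a receptor-null line. Electrode checks largely dispose of calcium errors from ATP buffering, and actually seeing the falling limbs means the range goes high enough. Residual binding after neutralization is possible, though less so if the main coordinating carboxylates are gone.

That leaves the other ligands. IP3 relieves calcium inhibition, so it could hide a difference. Agreement at two concentrations helps somewhat, although both are fairly high. ATP, however, never varies. At 5 mM without magnesium, there is far more free ATP than in cytosol, where most is complexed, and ATP strongly favors IP3R1 opening and changes its calcium dependence. If this site works by tipping the channel toward an inhibited conformation, such strong activation could override it even in wild type. Removing it would then change nothing I could see.

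But why would both curves still fall? A separate, lower affinity inhibitory process could close both channels equally. Toward 300 µM free calcium, much of the ATP also becomes calcium-bound, so the activating ligand changes along the same axis in both genotypes. A shared falling limb therefore needn't report on this site at all.

I'd be confident only that the site is dispensable for inhibition under strong activation. Given its conservation, I lean modestly toward a real contribution that these conditions mask, with ATP as my first suspect. I'd book the rig, but before moving on I'd compare both genotypes at about 0.1 mM ATP, rechecking free calcium, and include a clearly subsaturating IP3 concentration. If the falling limbs still overlap there, I'd turn to the next candidate.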